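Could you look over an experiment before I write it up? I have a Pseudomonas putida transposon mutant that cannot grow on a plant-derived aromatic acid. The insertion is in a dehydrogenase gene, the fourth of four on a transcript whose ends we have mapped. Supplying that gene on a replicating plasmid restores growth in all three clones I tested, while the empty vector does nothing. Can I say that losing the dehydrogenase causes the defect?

Your gene is the last one on its transcript, and that makes the result straightforward to read.

I would be more cautious with an insertion earlier in the operon, which could silence the genes behind it. A plasmid carrying the disrupted gene may then recombine with the chromosome and switch those genes back on, so that they produce a rescue credited to the cloned gene. In that setting I would ask for downstream expression and locus structure in the rescued clones. Your mapping leaves no downstream genes to silence or restore. Even if the plasmid repaired the locus, the function regained would be the dehydrogenase.

Finish in the usual way. Grow the wild type with empty vector, the mutant with empty vector and the complemented mutant on the aromatic acid, using independent cultures of each. Include succinate as a control for general growth. Report growth rates with their spread, and say whether rescue is full or partial. You can then attribute the defect to loss of the dehydrogenase.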